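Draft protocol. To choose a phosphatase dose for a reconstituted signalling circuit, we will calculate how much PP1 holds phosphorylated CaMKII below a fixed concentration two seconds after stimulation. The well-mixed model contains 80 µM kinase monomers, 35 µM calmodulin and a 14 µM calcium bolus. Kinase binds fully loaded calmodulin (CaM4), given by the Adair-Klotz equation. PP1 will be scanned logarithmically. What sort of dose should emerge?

Comments. The dose is set against a production rate, and that rate assumes that an upstream binding process has already settled. Soon after a small input, a molecule with several sites may mostly be incompletely loaded. Assuming otherwise can inflate production, along with whatever is needed to oppose it.

The input here is 14 µM calcium shared among 140 µM of sites. Expect the scan to ask for too much PP1, perhaps enough to silence the circuit you intend to build.

With limiting calcium and a window of seconds, equilibrium CaM4 can drive roughly 100 times more autophosphorylation than a model following each lobe's kinetics, probably because the N-lobe seldom stays full while the slower C-lobe is loaded. The CaM4-only binding rule lowers output only severalfold and cannot offset this. Neither number is experimentally validated or transfers directly to a PP1 dose, so recalculate as follows.

1. Model zero, one and two ions per lobe by mass action, on free and kinase-bound calmodulin, conserving calcium.
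2. Constrain each cycle so that kinase tightens calcium binding by the same factor that calcium tightens kinase binding.
3. Phosphorylate paired subunits at about 1 per second with CaM4, and 0.05 to 0.1 per second with one loaded lobe.
4. Verify that summed CaM4 stays within 3.5 µM, then run the PP1 scan.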